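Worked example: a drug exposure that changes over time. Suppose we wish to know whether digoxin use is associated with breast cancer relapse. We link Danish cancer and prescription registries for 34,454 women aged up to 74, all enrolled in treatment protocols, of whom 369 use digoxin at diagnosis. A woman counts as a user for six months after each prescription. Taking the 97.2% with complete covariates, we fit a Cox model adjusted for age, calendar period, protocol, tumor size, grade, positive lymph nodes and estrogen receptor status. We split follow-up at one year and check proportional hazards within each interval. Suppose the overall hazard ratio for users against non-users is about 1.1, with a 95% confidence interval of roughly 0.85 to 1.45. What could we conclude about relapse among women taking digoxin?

The obvious reading is that there is no clear association between digoxin use and relapse. The estimated hazard is 10% higher in users, but the interval runs from 15% lower to 45% higher.

Could dropping women with incomplete covariates have distorted this? If their records were missing for reasons tied to both digoxin use and relapse, some bias could result. However, we lost only 2.8% of the cohort, about 965 women. At the cohort's rate of use, roughly ten would have been taking digoxin at diagnosis, against about 360 retained. Even if those ten relapsed at twice the rate of other users, restoring them would raise the hazard ratio by roughly 3%, from 1.10 to 1.13. If none relapsed, it would fall to about 1.07. To change our interpretation, the omitted women would need both far more digoxin use and a very different association with relapse, and nothing here suggests either.

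The interval is wide because precision depends mainly on the number of relapses among users, who make up only about 1% of this large cohort.

The first reading therefore holds. After adjustment for age, period, protocol and tumor characteristics, women taking digoxin had no detectable difference in relapse over follow-up as a whole. A doubling of the hazard is hard to reconcile with these data, while a modest increase or a small decrease remains possible.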